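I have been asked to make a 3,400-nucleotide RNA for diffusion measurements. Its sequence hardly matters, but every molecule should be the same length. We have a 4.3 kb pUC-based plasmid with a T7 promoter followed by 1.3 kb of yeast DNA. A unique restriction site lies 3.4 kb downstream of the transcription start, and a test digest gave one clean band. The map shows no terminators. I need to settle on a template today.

My first thought is to cut at that site, but what would the polymerase cross on the way? Following the map from the transcription start, I reach the replication origin at 1.7 kb. A pUC-type origin can act as an unannotated T7 terminator, so I could see about half my transcripts end there. Longer digestion or PCR of the same stretch would leave the responsible sequence in place, and an empty motif search would not clear it.

My usable length is therefore 1.7 kb. For a shorter RNA, I could simply end the template before the origin. For this one, I need more insert.

1. I will clone another 1.9 kb between the promoter and origin, moving the near edge to 3.6 kb, and end the template at 3.4 kb with a reverse primer. My fallback is to amplify origin-free DNA from another source with a promoter-bearing forward primer.
2. I will confirm that the finished template has only one T7 promoter.
3. I will run a small, DNase-treated reaction on a denaturing gel, because the new DNA could have its own stops.

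The exact stopping point is not established, and the effect may vary with conditions or the origin's orientation, so I will run the old design alongside. A short band ending within the origin would implicate it. That band should stay put if I extend the template's far end, and grow by the length of any DNA inserted ahead of the stop.

Since stain follows mass, I will divide each band's intensity by its length, giving S for the short RNA and F for the full one. The fraction terminating is S/(S + F). If neither redesign is possible, I will gel-purify the long band, budgeting for about half the molecules being short and for further losses during recovery.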